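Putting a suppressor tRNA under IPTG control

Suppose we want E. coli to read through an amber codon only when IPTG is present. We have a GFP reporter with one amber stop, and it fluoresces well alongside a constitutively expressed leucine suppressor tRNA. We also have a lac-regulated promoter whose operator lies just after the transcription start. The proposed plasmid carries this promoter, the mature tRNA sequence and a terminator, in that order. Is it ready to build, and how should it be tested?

The design needs one more part. The operator will be copied into RNA, and leaving it on the tRNA's 5′ end can abolish suppression. RNase P removes natural leaders but cannot be assumed to remove this one, so GFP may stay near background even with IPTG.

Keep the operator where repression requires it, and follow it with a self-cleaving hammerhead ribozyme, which tolerates upstream RNA. Join the mature tRNA directly, without a spacer or cloning scar, so that cleavage falls immediately before its first nucleotide. This junction matters most, because any intervening bases remain on the tRNA after the cut. Make the ribozyme's 5′ arm complementary to the tRNA's first several bases, and end with a processable 3′ trailer and a terminator.

Measure fluorescence per optical density with and without the ribozyme, both induced and uninduced. The constitutive suppressor verifies the reporter, while a catalytically dead ribozyme tests whether rescue requires cleavage. These checks matter because the evidence for the approach is narrow. Why host processing can fall short is unresolved, and a native tRNA leader remains an untested alternative.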